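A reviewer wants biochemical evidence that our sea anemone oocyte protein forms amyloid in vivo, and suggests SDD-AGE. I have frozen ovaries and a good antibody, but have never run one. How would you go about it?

I'd pilot SDD-AGE on a little ovary alongside a known positive, such as [PSI+] yeast lysate with its own antibody, and a tissue lacking your protein.

- Grind 50 mg under liquid nitrogen and add about 250 µL of cold 50 mM Tris pH 7.5, 150 mM NaCl and 1% Triton, with generous protease inhibitors. Add nuclease if it is viscous.
- Clear at 1,000 g for 5 minutes, since hard spins pellet polymers, and avoid the floating yolk lipid.
- Incubate 20, 50 and 100 µg of protein in 0.5x TAE, 2% SDS, 5% glycerol and bromophenol blue for 10 minutes at room temperature. Boil a duplicate set.
- Run 1.5% agarose in TAE, with 0.1% SDS in gel and buffer, at about 3 V/cm, keeping it cool.
- Transfer overnight, wells included, to nitrocellulose by downward capillary blotting in TBS, then probe normally.

You want a high smear in either set. It usually collapses on boiling, but some amyloids need formic acid to dissolve, and an unfamiliar one might enter the gel only after boiling. Check that the boiled yeast control collapsed, to rule out poor heating. Include a DTT-treated lane in both sets, because disulfide-linked egg proteins can smear too. If both sets show only monomer or nothing, check the clearing pellet. For material stuck in the wells, try a cellulose acetate filter trap.

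A smear demonstrates SDS-resistant assemblies, so support the amyloid claim with thioflavin or Congo red staining that overlaps your antibody in sections, checking unstained tissue for autofluorescence.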